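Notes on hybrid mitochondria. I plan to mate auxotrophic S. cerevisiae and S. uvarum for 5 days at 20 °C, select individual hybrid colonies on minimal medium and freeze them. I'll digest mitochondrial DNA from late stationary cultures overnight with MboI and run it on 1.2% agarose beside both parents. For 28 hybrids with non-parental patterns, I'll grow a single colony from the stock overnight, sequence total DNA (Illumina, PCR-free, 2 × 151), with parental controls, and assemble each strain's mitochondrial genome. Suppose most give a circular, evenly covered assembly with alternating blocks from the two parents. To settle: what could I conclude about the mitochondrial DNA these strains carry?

The main thing to weigh is whether one assembly could be hiding a mixture. A new zygote contains both parents' mitochondrial DNA, a digest can miss a minor type, and an assembler can stitch coexisting molecules into a mosaic that no cell carries. For that to explain your result, though, substantial mixtures would have to persist in most of the strains. Saccharomyces sorts its mitochondrial genomes quickly, usually becoming homoplasmic within roughly twenty divisions. Your cells go through colony selection, regrowth and then another single-colony bottleneck, which is ample opportunity. The original stock might hold more than one lineage, but the sequenced clone very probably holds one.

Your data also address this directly. A simple mixture of parents would give both alleles at diagnostic sites and uneven depth between shared and parent-specific sequence. A true recombinant gives essentially one allele at each site, with read pairs linking the two ancestries across junctions wherever markers are close enough. You can see this by mapping the reads back, and by comparing each assembly's predicted MboI fragments with its gel.

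The other concern is misassembly in AT-rich spacers and repeated GC clusters, which are awkward for 151-base reads. That could blur an individual junction or repeat length, but it is unlikely to invent alternating parental blocks across many evenly covered assemblies. The PCR-free libraries reduce coverage bias, and the parental controls show how well these regions assemble.

You could conclude that most of these sequenced clones carry a single predominant, recombinant mitochondrial genome derived from both S. cerevisiae and S. uvarum, with breakpoints located to the intervals between informative markers. The circular assembly means a circular map, since the molecules in the cell are largely linear concatemers. Because you chose the 28 for their non-parental patterns, any estimate of how often recombinants arise should come from the whole screened set.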